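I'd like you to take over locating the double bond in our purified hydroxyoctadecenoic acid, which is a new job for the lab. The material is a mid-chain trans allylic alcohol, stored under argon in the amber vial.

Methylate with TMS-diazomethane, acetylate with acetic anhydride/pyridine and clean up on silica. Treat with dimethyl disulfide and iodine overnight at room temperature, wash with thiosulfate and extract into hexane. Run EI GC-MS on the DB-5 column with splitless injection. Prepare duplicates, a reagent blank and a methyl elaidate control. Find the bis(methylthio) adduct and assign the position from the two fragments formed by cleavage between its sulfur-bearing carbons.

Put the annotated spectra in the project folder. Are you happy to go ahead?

The assignment depends on dimethyl disulfide adding across the double bond in its original position while the rest of the molecule stays intact. The early steps pose little threat. Argon and amber glass limit oxidation, methylation and acetylation are mild, and brief contact with silica is usually tolerated. Trans alkenes add the reagent relatively slowly, but methyl elaidate would expose a generally sluggish reaction.

The overnight iodine treatment is more troubling. Acetylation places a leaving group directly beside the alkene, and iodine or traces of hydrogen iodide can promote its loss. A sulfur nucleophile can then attack either end of the allylic system. Even if normal addition occurs first, the neighbouring methylthio group can displace acetate through an episulfonium ion. Plausible products include transposed allylic sulfides and tris(methylthio) compounds, while any surviving acetoxy adduct could lose acetic acid in the hot splitless inlet.

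The expected adduct might therefore be absent, or rearranged products might give convincing sulfur-containing fragments that point to the wrong carbons. Elaidate has no allylic oxygen and would behave perfectly, the blank would be clean, and the duplicates would agree. Skipping acetylation is not a dependable remedy, because iodine also activates free allylic alcohols.

The hydroxyl itself offers a safer route. An allylic trimethylsilyl ether cleaves mainly on the saturated side of the oxygen-bearing carbon, giving an ion that retains the double bond. For example, the 10-hydroxy-8-enoate should give m/z 271, whereas the 9-hydroxy-10-enoate should give m/z 227.

I consider failure or misassignment likely enough not to proceed as written, although the exact side products are uncertain. I would make two changes. First, replace acetylation and disulfide treatment with silylation of the methyl ester before GC-MS. Second, hydrogenate a separate aliquot before silylation to fix the hydroxyl position independently. The fragment that gains two mass units then shows which side carries the allylic double bond.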